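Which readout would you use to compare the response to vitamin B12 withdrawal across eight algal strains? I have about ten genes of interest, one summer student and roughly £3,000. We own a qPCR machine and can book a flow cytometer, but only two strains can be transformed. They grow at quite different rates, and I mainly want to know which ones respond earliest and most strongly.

I would use RT-qPCR, because it works in all eight strains and detects a response before growth slows. Reporters would cover only two strains, and a replicated RNA-seq time course would exceed your budget.

Pilot all ten genes in one fast and one slow strain, then keep three responsive markers and two stable references. METE and CBA1 are good candidates where present, although B12-dependent strains generally lack functional METE. Check primer efficiency in every strain.

Preculture with the same modest B12 supply, wash three times, and split into medium with and without B12, using three independent cultures. Sample at zero and at roughly 0.5, 1, 2 and 4 doublings, adjusted after the pilot, with a supplemented control at the end. That gives 144 samples, costing roughly £2,500 with economical reagents. Freeze supplemented pellets at the other times in case you need them, and harvest at a consistent point in the light cycle.

Rank strains by time to a fixed threshold, such as twofold induction, and by maximum fold change. Report timing in both hours and doublings, since fast growers dilute their B12 stores sooner.

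Use the cytometer for the accompanying cell counts. If the strains are too divergent for practical primer design, make growth slowdown your main readout, accepting that it appears later.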